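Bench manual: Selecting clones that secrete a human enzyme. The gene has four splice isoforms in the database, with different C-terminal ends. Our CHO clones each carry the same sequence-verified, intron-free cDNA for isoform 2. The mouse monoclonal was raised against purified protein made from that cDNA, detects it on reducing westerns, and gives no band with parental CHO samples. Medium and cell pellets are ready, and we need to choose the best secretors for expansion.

Isoform coverage needs investigating when samples may contain proteins that carry only part of the immunogen. These clones all express the very protein used to raise the antibody, so the other database entries have no bearing on the screen. Rank the clones by band intensity as usual.

1. Record viable cell counts and collection times, because a denser or older culture can accumulate more enzyme without secreting faster.
2. Run equal volumes of medium under reducing conditions, where the antibody is known to work. Add parental medium to show the background.
3. Put several amounts of purified enzyme on each gel. These standards define the linear range and allow comparison between membranes.
4. Convert unsaturated signals into total enzyme per culture, then divide by average cell number and collection time to obtain comparable secretion rates.
5. Blot the pellets of weak clones if you need to distinguish poor expression from retention inside the cell.
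6. Expand the strongest healthy clones and recheck them after several passages, since expression can decline.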